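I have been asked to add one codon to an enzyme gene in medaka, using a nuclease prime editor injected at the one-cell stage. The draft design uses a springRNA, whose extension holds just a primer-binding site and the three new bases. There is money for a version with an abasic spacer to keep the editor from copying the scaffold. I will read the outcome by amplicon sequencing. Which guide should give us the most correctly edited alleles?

My starting point is what happens in zebrafish embryos. There, the spacer cuts scaffold insertions but brings no detectable increase in exact ones, whereas a pegRNA with a short homology arm gives several times more exact insertions than a springRNA. My own view is that the arm pairs with the target and fixes the second junction, which would otherwise depend on sloppier end joining. Medaka is another species, so I need a comparison before counting on either result.

First, I will design three guides with the same target and codon: the plain springRNA, its spacer version, and a pegRNA with a 13–14 nt arm. All will share a primer-binding site of 10–13 nt. I won't lengthen things for safety, since an arm of about 35 nt with a slightly longer site can reduce yield.

Second, I will inject each at the same dose into sibling embryos and keep some uninjected. I will supply the editor as mRNA, which for three bases in zebrafish yields about as well as ribonucleoprotein and leaves fewer indels.

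Third, I will amplify and sequence about ten embryos per group individually, sorting reads into unedited, exact, scaffold-containing and otherwise edited. An exact read must have the codon and two clean junctions. Scaffold reads get no credit as near misses.

Fourth, I will calculate each embryo's yield as exact reads over all reads. This is the step I must get right. Dividing by edited reads gives precision, which can double merely because faulty products disappear. That could persuade me to buy a guide that supplies no extra correct alleles.

If we later want a line, I will measure transmission in the offspring as a separate job. Today I am adding the pegRNA to the order, and the guide with the highest yield in medaka will go forward.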